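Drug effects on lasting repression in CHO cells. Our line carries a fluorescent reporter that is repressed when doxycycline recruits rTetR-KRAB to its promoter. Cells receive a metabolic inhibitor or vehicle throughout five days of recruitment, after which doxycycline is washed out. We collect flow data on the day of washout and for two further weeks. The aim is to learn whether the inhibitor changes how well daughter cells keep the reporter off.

1. Start with the washout-day samples. A treatment can alter how deeply a reporter is silenced, and cells that were never properly repressed will later look as though they forgot. Whether your inhibitor does this must be measured, even if it strengthens repression at other genes.
2. Draw a fixed off gate at the 99th percentile of reporter-free cells. Overlay complete distributions with silenced vehicle and unrecruited controls, since similar percentages can conceal different intensities.
3. When the starting distributions agree, compute retention as off fraction at the end divided by off fraction at washout.
4. Count cells and compare at equal doublings too, because slower division can prolong apparent memory.
5. When the starting distributions differ, report altered initial silencing and leave inheritance open. The ratio rescales a count without equalizing chromatin, and it becomes unstable when few cells start off.
6. If there is a distinct off peak, consider sorting it before washout, checking H3K9 methylation, and culturing it with and without doxycycline. The answer then applies only to those cells.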